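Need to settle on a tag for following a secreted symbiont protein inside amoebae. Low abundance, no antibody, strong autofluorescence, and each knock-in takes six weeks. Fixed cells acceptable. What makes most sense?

I'd use 3xHA and detect it by immunofluorescence in far red. It is small enough that it rarely blocks secretion, the monoclonal antibodies are excellent, and autofluorescence is usually much lower around Alexa Fluor 647. The same strain also serves for blots and immunoprecipitation.

Put the tag, with a short flexible linker, away from the secretion signal. That means the C terminus for Sec or type III substrates, and usually the N terminus for type IV. If the route is unknown, build both in parallel to avoid losing another six weeks. I'd do the same for an untested type IV substrate, since some are delivered well only with a reporter such as CyaA at the C terminus. That may not apply to a tag as small as HA, but compare both ends before trusting a negative.

While those are under way, test the staining on amoebae carrying the untagged symbiont. Start with 4% PFA for 15 minutes, 0.1% Triton X-100 and a highly cross-adsorbed secondary, avoiding glutaraldehyde because it adds background. Counterstain the symbiont so that you can identify signal outside it. If the protein is too faint, tyramide amplification adds sensitivity without a new knock-in, though you must quench endogenous peroxidase first.

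ALFA with a labelled nanobody is better for super-resolution. HiBiT suits measuring amounts, and can be added beside HA now, but showing delivery requires LgBiT in the amoebae or clean fractionation. I'd skip fluorescent proteins, which will probably be too dim and can jam secretion.

Once you have the strain, confirm full-length protein by blot, immunoprecipitating first if necessary.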